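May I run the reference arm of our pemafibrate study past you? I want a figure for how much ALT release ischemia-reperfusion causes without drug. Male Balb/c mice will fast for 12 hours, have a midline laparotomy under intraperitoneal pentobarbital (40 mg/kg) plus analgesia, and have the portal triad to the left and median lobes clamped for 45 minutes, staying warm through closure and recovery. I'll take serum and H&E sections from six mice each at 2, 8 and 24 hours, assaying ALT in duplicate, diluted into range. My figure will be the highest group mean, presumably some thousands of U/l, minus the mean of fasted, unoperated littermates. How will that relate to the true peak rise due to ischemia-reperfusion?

Let's start where the ALT does, inside hepatocytes. The clamped lobes make up roughly 70% of the liver, and after 45 minutes of warm ischemia their injured cells leak enzyme, which restored flow carries into the blood. But anaesthesia, liver handling and cut abdominal muscle can release some too, and subtracting unoperated littermates leaves that share in our figure. How big is it? Laparotomy alone typically adds roughly tens of U/l, perhaps a hundred or two. Against a rise of, say, 4,000 U/l, that is a few percent, and we would need many hundreds to change the picture. A sham group would measure it, but would hardly move our number.

Next we follow the enzyme through the circulation. Some stays for a while in poorly reperfused tissue, and some is cleared while release continues, so we are measuring a serum concentration rather than the total released. Could its peak fall between our samples? In this model ALT generally crests at roughly 6 to 12 hours of reperfusion, and clearance takes hours, so the top is broad. Our 8-hour group should sit near it, perhaps low by 10 to 20% as a rough estimate. Missing it severalfold would require a spike much sharper than those kinetics suggest.

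Finally, the enzyme reaches the tube. It stays in the serum when the blood clots, and dilution into range prevents substrate depletion from hiding high activity, so we lose little there.

We should therefore get a fair approximation of the true peak rise in serum ALT due to ischemia-reperfusion, most likely some thousands of U/l from the 8-hour group. Surgery pushes it up slightly and the spacing of samples pulls it down modestly, with both effects probably within the uncertainty of a six-mouse mean. It is a sound reference figure for the pemafibrate study.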